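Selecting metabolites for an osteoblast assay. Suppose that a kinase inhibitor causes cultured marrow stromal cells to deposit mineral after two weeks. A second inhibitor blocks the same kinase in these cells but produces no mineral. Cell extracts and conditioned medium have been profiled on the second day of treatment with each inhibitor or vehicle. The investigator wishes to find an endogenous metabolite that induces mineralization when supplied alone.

The best candidates change with the mineralizing inhibitor and stay at vehicle levels with the other. Shared responses rank last, however large, because they also occur without mineralization. Decreases qualify equally, since export can drain cells of an active signal. Dilution may conceal that signal from automatic peak picking, so integrate each candidate's mass and retention time in the raw medium data without a threshold. Advance those that rise, retain those undetected, and test the exact molecules across doses. This last step is essential, as the approach rests on sparse evidence and many decreases may reflect consumption.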